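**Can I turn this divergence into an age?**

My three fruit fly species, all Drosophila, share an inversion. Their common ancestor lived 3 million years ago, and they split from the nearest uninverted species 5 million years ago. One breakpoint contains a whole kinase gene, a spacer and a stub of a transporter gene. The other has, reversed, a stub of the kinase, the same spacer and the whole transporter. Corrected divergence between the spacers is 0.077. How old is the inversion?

**Best answer**

It is about 3.5 million years old. Divide the corrected divergence by twice the neutral rate, because both spacers have been mutating. Taking 0.011 substitutions per site per million years gives 0.077/(2 × 0.011) = 3.5.

This calculation goes wrong when a gene duplicated in tandem long before an inversion pulled the pair apart. The clock then starts too early, and you have to rely on which species carry the inversion, keeping divergence as a rough ceiling. I would suspect that history if you had two complete copies of a gene, particularly one from a clustered family.

What you describe is a shared spacer with stubs of two unrelated genes, each of which survives whole only once. Repair of staggered breaks leaves just this pattern, since it copies whatever lies between the cuts, regardless of gene boundaries. You can therefore treat duplication and inversion as one event.

Your species tree agrees, allowing 3 to 5 million years. Go ahead with 3.5, give an interval, and state the rate you assumed.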